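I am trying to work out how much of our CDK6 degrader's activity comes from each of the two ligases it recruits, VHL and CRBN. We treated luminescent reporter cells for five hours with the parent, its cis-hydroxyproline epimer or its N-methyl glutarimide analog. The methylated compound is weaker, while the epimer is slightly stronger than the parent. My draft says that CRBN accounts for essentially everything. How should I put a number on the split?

For now, change the draft to say that the split is unresolved. Each analog is a different molecule, and equal doses in the medium need not give equal levels in the cell. An epimer that accumulates better can outperform the parent through CRBN alone, hiding a substantial role for VHL.

The number you want comes from keeping the parent and changing the cells. Titrate it in wild-type cells alongside matched VHL and CRBN knockouts, ideally with independent clones, because clonal variation can exaggerate shifts. Pretreatment with 20 µM VH298 or pomalidomide can stand in for a knockout, provided it blocks a corresponding single-ligase degrader.

Follow CDK6 over time and fit each trace to F(t) = 1 − Dmax × (1 − exp(−λt)), where F is the fraction remaining. Find the plateau of λ versus dose, λmax, leaving out concentrations that hook. When the two knockout values sum to roughly the wild-type value, estimate VHL's share as λmax(CRBN knockout)/λmax(wild type), and assign the rest to CRBN. Otherwise, report the rate and potency changes without percentages.

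Next, investigate the epimer's strength. Without VHL, it and the parent rely on the same ligase and ought to give superimposable curves. An epimer lead in the VHL knockout shows that your original comparison was confounded. Then measure CRBN tracer displacement in live and lysed cells at, say, two, five and seven hours. Compute R = IC50(live)/IC50(lysed). If lysed potencies agree and the epimer has the lower R, greater intracellular availability is the likely explanation. This behavior has little documentation, so do not assume its size or direction.

Finally, check three conditions that should leave CDK6 intact: the epimer without CRBN, the methylated analog without VHL, and a compound with both modifications in any background. Cell growth cannot replace these protein measurements, since simply inhibiting CDK6 can reduce it.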